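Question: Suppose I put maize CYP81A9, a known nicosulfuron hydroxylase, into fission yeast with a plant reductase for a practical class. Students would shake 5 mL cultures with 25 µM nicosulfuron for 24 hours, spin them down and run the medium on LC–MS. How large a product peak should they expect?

Best answer: You are predicting what a living cell will do from what its enzyme can do. That holds only if the substrate gets inside, which varies from compound to compound.

With intact baker's yeast, nicosulfuron can give no detectable product despite active microsomes, probably through poor uptake. I suspect your students could also see nothing, and wrongly blame the construct, though fission yeast needs its own check.

Build the class around microsomes, and try them beside your cultures beforehand. Use 250 µg protein, 200 µM nicosulfuron and 1 mM NADPH per 100 µL for 20 minutes at 28 °C, with empty-vector and no-NADPH controls. Success with another herbicide would validate neither format. Pinoxaden and clodinafop can even favour cells, so for any unvalidated substrate you add, follow a microsomal negative with 24-hour feeding alongside empty-vector yeast.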